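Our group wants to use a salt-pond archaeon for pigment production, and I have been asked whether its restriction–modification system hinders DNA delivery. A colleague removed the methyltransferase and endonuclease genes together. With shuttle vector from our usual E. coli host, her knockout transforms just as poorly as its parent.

I can't clear this system yet. Losing methylation might have awakened a nuclease that attacks methylated vector, swapping one obstacle for another. That is only a possibility here, but it is testable. I'll disable just the endonuclease and divide that strain's transformants per microgram by the parent's, using vector with unprotected sites. I'll also give her knockout vector prepared from itself and from the parent. If it strongly favours its own, and restoring the methyltransferase before transformation helps only methylated DNA relative to an empty-vector control, I have evidence of a second barrier.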